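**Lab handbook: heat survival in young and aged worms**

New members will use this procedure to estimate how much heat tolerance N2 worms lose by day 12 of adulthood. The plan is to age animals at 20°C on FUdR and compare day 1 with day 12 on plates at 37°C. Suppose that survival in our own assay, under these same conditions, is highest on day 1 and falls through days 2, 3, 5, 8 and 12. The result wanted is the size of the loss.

A day 1 reference misleads when resistance rises after that age. This happens on acute juglone, where N2 worms peak near day 3 and day 1 adults fare worse than day 12 adults. Age profiles differ between labs, so the one to consult is our own. For this heat assay it starts at its maximum, leaving no early rise to conceal a loss.

1. **Stagger two synchronized cohorts to reach days 1 and 12 together.** Both then receive the same heat exposure.
2. **Maintain them at 20°C, with 25 µM FUdR from adulthood.** This prevents internal hatching.
3. **Prepare at least three biological replicates of 20 worms per age.** Independent cohorts show how much the estimate varies.
4. **Move the plates to 37°C and score hourly for 8 hours.** Repeated counts capture how quickly each group dies.
5. **Compare the ages by repeated measures ANOVA.** The same plates contribute at every hour.
6. **Report the difference directly.** Day 1 is the peak, so enter the drop from day 1 to day 12 as the heat tolerance lost with age.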